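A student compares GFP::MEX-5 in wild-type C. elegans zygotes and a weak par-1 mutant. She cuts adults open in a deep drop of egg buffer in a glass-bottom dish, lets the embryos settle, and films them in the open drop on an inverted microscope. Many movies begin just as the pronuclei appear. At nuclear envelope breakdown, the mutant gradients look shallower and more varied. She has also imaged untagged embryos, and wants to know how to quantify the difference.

**1. Most people would first compare all the movies at nuclear envelope breakdown. Is that sound here?**

Yes. Weakly polarizing zygotes can give variable results when a coverslip presses them against a pad while they are establishing polarity. Hers lie in an open drop with nothing pressing on them, so the ordinary comparison applies.

**2. Should she discard movies that begin before the maternal pronucleus migrates?**

No. On an agarose pad, she would accept only embryos already at migration or later when the coverslip landed. That cutoff concerns the start of compression, which never occurs in her dish. Dropping the early movies would only waste good data.

**3. What should she calculate and report?**

She should take the midplane at nuclear envelope breakdown, average a wide stripe along the long axis, and scale position to embryo length. Each embryo's ratio is (A − B)/(P − B), where A and P are means in fixed anterior and posterior windows and B is the untagged background. She should report both the mean and the spread for each genotype.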